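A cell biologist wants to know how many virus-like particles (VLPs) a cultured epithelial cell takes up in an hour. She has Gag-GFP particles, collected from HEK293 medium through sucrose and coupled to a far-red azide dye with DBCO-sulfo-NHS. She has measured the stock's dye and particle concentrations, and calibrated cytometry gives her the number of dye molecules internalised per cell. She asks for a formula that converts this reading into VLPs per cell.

The conversion depends on which particles brought the dye in. A sucrose cushion collects extracellular vesicles (EVs) along with VLPs. Scattering-mode tracking counts both, giving N, while GFP-mode tracking counts VLPs, giving G. The EV fraction is therefore f = 1 − G/N.

Let an EV carry E dyes on average and a VLP carry V. Bound dye, after subtraction of a control without DBCO, totals NfE + N(1 − f)V. Dividing by N gives the measured mean:

M = fE + (1 − f)V.

Treating M as dyes per VLP assumes E = V. A shared parent cell does not ensure this. EVs can take nearly all the label, possibly because their membrane proteins differ. Setting V = 0 shows that a loading of M/f per EV would reproduce the entire signal.

One equation cannot fix two unknowns, so measure E separately. Label EVs from mock-transfected cells at the same EV concentration and under the same reaction conditions. Match culture history too, since it can shift loading about twofold. Assuming these EVs resemble those in the stock,

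V = (M − fE)/(1 − f).

Propagate the replicate errors in M, f and E. When E approaches M/f, V becomes indistinguishable from zero.

That outcome predicts that dye and Gag will seldom coincide. Image both colours and count Gag-only, dye-only and double-positive spots, separating peaks more than about 200 nm apart. Divide double positives by all Gag-positive spots. A dye-only share near f suggests that almost every EV is labelled, although unlabelled EVs cannot be seen. Compare brightness too, since confocal imaging can miss tens of dyes. The imbalance is known from one production system, so these checks must decide for her stock.

Finally, a cell that internalises x VLPs and y EVs gains D = xV + yE dyes. The conversion x = D/V holds only when yE is negligible. If EVs hold nearly all the dye, D cannot yield x. She should then calibrate uptake using the genetically encoded GFP instead.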